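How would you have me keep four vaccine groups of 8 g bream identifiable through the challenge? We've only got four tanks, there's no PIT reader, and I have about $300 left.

I'd use visible implant elastomer and put equal numbers of all four groups in every tank. That gives you four replicates and stops tank effects being mistaken for vaccine effects. Two colours on either the left or right side provide four codes. A small manual injection pack should fit your budget, but get a quote including shipping, as the full kits can exceed it.

Anaesthetise the fish in about 80 to 100 mg/L buffered MS-222, and use a 29 gauge insulin syringe to lay a 2 to 3 mm line just under pale skin, such as beside the anal fin base. Stop pressing before the needle comes out, because a protruding tail works the tag loose. Red and green are easy to separate under a violet torch. Mix tiny amounts and keep loaded syringes on ice to slow curing.

Mark at vaccination if you can, or at least two weeks before challenge so the punctures heal. Mark the controls too, and keep the code from whoever scores the fish. If there's time, try ten spare fish and check readability after two weeks, since silvery skin can hide a deep tag. Check every mark again when stocking the challenge, and remove dead fish at least twice daily, before tankmates damage them.

If elastomer is too dear or reads poorly, partial fin clips under anaesthetic cost almost nothing. Use left pelvic, right pelvic, upper caudal and lower caudal, so every group gets a clip. Fins regrow within weeks at this size, so inspect them fortnightly and do any reclipping well before exposure. Either method needs to be covered by your approval.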